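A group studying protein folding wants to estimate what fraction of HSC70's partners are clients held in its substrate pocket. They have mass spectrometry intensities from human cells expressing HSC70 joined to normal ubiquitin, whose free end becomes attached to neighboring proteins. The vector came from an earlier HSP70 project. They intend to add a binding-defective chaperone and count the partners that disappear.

Start with how an intensity arises. In a simple model, a partner is trapped at rate c, and the conjugate is removed with rate constant k. Its steady amount is c/k. With background B in the same units, the active bait yields B + c/k. A ΔGG bait, lacking ubiquitin's final two glycines, cannot conjugate and yields B. Thus enrichment is E = 1 + c/(kB).

When removal is fast, E approaches one even for real partners. Lysine 48 of the fused ubiquitin probably raises k by seeding proteasome-targeting chains. Expect almost no HSC70 hits with wild-type ubiquitin, even though HSP70 can work well. The proposed binding mutant would then have nothing to lose. The procedure follows from this.

1. Rebuild every bait, including the binding mutant, with K48R ubiquitin. This decides whether there is a signal to analyze.
2. Make matched ΔGG constructs to measure B, and a ubiquitin-only construct to reveal capture unrelated to HSC70.
3. Verify by blot that active baits form ladders and ΔGG baits do not.
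4. Purify about twelve active and twelve ΔGG samples per bait under denaturing conditions, which strip away noncovalent passengers.
5. Normalize to recovered bait, impute missing values from the lowest 5% of intensities, and estimate E as mean active intensity divided by mean ΔGG intensity.
6. Reassign labels randomly 1,000 times for p-values, and control the false discovery rate at 5%.
7. Discard ubiquitin-only hits, favor partners recurring in independent experiments, and confirm HOP, HIP and HSP90.
8. Repeat with HSC70 V438F, which lowers c for clients. Divide the number of partners lost by the original number to estimate the likely client fraction. Major co-chaperones should remain.

The degradation mechanism is inferred, and support comes from a single cell line. Comparing both ubiquitin variants' ladders with and without brief proteasome inhibition is a plausible, unvalidated check.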